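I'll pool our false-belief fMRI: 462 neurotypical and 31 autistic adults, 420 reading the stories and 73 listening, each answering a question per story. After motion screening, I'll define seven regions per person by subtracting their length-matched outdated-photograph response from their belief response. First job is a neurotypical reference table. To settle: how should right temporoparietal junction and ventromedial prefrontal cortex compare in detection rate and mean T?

The obvious expectation is that right temporoparietal junction will beat ventromedial prefrontal cortex on both measures. It is among the most consistent and selective regions in the belief-versus-photograph contrast. Ventromedial prefrontal cortex responds less reliably to this task and lies near the air-filled sinuses, where signal loss lowers T values.

Could mixing listeners with readers upset that ordering? Speech and print drive very different sensory areas, but each person's belief response is compared with their own photograph response in the same modality. With length matched, the sensory contribution largely subtracts out. What remains concerns the story's meaning, and both regions lie in association cortex that responds to that meaning however it arrives.

The numbers also limit any leftover effect. Even if all 73 listeners were neurotypical, they would make up only about 16% of the 462 before motion screening. A 20% change in their T values would move the pooled mean by roughly 3%. Each person is also assessed for both regions, so a general change in signal would push both the same way. Reversing the ranking would take an implausibly large effect specific to one region.

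The expected ordering holds, and I'll pool the two formats. The table should show right temporoparietal junction detected in the great majority, roughly 90% or more, with the higher mean T, and ventromedial prefrontal cortex detected noticeably less often and with a lower mean T.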